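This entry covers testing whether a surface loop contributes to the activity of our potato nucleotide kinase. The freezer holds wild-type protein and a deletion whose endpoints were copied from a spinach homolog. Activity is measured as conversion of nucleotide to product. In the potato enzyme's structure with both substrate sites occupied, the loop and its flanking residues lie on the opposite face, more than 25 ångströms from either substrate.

Most people would simply compare the existing deletion with wild type, and that is appropriate here.

1. Note where the endpoints lie. Copied deletions can exaggerate a loop's importance when they remove a hinge residue that contacts the substrate. Both edges of this loop are far from the substrates, so boundary add-backs and hinge point mutants are unnecessary.
2. Check folding and measure both protein concentrations. Misfolding or an overestimated stock can resemble a catalytic defect.
3. Titrate both proteins over about a thousandfold range, keeping substrates, buffer and time fixed. A single high concentration can hide a difference by driving both reactions to completion.
4. Find the amount of each protein that gives the same partial conversion. Divide the mutant amount by the wild-type amount to express the cost of the deletion, and repeat to judge the scatter.
5. Interpret that ratio directly. A value near one means the loop is dispensable in this assay. A reproducibly higher value for folded protein means it probably contributes indirectly. Other activities need their own tests.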